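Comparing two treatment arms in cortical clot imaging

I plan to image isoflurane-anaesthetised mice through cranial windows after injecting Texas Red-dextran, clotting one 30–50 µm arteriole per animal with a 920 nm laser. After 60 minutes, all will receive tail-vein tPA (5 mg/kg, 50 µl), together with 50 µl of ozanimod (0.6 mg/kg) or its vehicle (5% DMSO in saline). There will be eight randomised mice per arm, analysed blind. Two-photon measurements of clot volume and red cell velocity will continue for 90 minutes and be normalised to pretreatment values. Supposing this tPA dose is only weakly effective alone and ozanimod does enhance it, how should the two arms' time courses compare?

My first question is what else differs between these arms. DMSO has antiplatelet and vascular effects, so could the vehicle loosen the clot? The injection contains 2.5 µl of DMSO, roughly 0.1 g/kg in a 25 g mouse, which I would expect to do little. Provided ozanimod is made up in the same vehicle, both arms receive it along with identical tPA and fluid volume. To create a false difference, it would have to act substantially more strongly in one arm, and I see no reason for that.

Laser-induced clots can also fragment or wash out unaided. However, the least stable should declare themselves during the 60-minute wait, and later spontaneous clearance should be equally likely in both randomised arms. It could add scatter and some improvement in the controls, but it would not favour ozanimod.

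What would not cancel is an effect of ozanimod itself on heart rate or vessel tone, since S1P receptor agonists can alter both. That might shift red cell velocity somewhat, but it would take a large haemodynamic change to mimic sustained clot shrinkage and reopening. I would therefore treat clot volume as the main measure, with velocity as corroboration.

On the stated supposition, I expect the curves to start together and then separate. With tPA plus vehicle, clot volume should stay near its pretreatment value or fall modestly, with little or only partial recovery of flow. With tPA plus ozanimod, volume should fall sooner and further, and velocity should recover earlier and more fully, probably diverging over tens of minutes and remaining apart at 90 minutes. Individual vessels may reopen in abrupt steps, and where pretreatment flow is near zero I would report absolute velocity, since the ratio becomes unstable. I would read that separation as ozanimod improving clot clearance in the presence of tPA.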